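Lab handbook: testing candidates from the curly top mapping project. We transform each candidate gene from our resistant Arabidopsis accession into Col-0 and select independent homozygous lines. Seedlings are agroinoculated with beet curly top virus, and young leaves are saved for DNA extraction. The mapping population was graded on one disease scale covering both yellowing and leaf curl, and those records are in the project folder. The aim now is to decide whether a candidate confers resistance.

Put the mapping scale aside and give each symptom its own score. One gene can cut viral DNA tenfold or more and keep leaves green while they curl almost as much as controls. A combined grade follows the curling, so a working gene can look like a failure.

1. Read the mapping records first. If progeny homozygous for the resistant locus were sicker than the donor, expect partial protection. Intermediate heterozygotes suggest that dosage matters.

2. Inoculate about ten plants per line, enough to reveal large effects. Include Col-0 and empty-vector controls as the susceptible baseline, and mocks of every line to show its normal appearance.

3. Score yellowing, curling and any other prominent symptom blind, against the mocks. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. Never sum the scores or take their maximum, because either can hide the symptom that improved.

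4. Score at about 10, 14 and 28 days, adjusting to the controls, because early differences can fade.

5. Compare each line with susceptible controls by a Mann–Whitney test per symptom, correcting for multiple comparisons. The line need not match the donor, which may have other protective genes.

6. Measure viral DNA in young leaves by qPCR. Divide control load by line load for the fold reduction, and see which symptoms follow it. Evidence for this split comes from one gene, host and virus, so do not assume yellowing will respond.

7. Call resistance when independent lines reproducibly have less virus and at least one reduced symptom. Persistent symptoms mean incomplete protection, while milder symptoms at unchanged load suggest tolerance. Name the informative symptom before repeating, to guard against chance findings.

8. Confirm positives by bombardment, since the gene might merely obstruct Agrobacterium delivery. For negatives, check splice isoform and protein accumulation, since transcription does not guarantee an active protein.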